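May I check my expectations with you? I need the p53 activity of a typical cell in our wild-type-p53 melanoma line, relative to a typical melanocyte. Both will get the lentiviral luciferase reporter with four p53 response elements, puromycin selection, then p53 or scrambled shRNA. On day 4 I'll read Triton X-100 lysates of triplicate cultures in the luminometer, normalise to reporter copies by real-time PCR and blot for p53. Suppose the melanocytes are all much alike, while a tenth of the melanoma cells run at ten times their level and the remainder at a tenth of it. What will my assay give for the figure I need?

Your assay will give about 1.1 times the melanocyte level, whereas the figure you need is 0.1. It would make the line look normal when its typical cell has only a tenth of the normal activity.

The reason is that a lysate pools the luciferase from every cell, so it reports the mean. Would that mean be close enough to the typical cell? It would for your melanocytes, because they are all alike, so let's set them at 1. In the melanoma culture, the active tenth contributes 0.1 × 10 = 1.0, and the other nine tenths contribute 0.9 × 0.1 = 0.09. That totals 1.09, about eleven times the median, with roughly 92% of the light coming from the minority. Hardly any cell would actually have the activity you reported.

I don't see anything in the controls that would reveal this. Normalising to reporter copies corrects for differences in transduction, but it is another population average. The p53 shRNA tells you how much of the signal depends on p53, and it should lower the signal in both cultures, without showing which cells produced it. The blot also pools cells, and each triplicate contains the same mixture, so the replicates could agree beautifully.

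You need a readout from individual cells. I would put a fluorescent protein, preferably a destabilised one, behind the same response elements, with a constitutive second colour on the vector to account for delivery and expression. Measure both cell types by flow cytometry, keeping the p53 shRNA arms to define the background, and compare the medians. Immunostaining for a target such as p21 would give a useful independent check.

With the distribution you describe, you should then see a main melanoma population near 0.1 and a small one near 10. Report the median together with the size of that active fraction.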